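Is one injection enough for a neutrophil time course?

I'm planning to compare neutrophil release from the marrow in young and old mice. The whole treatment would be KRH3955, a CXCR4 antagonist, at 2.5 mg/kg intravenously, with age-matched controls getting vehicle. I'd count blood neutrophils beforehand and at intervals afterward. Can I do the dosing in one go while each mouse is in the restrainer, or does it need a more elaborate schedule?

The usual approach is to give the whole treatment in one handling, and its flaw shows up when that treatment is AMD3100 plus the CXCR2 agonist CXCL1. Injected together, those two quickly kill mice, including wild-type controls. Reports from different groups don't all agree, and I couldn't tell you the mechanism. Anyone using that pair should give AMD3100 intraperitoneally and CXCL1 intravenously 20 minutes later, which causes no obvious illness, and should watch a few mice closely on that schedule before scaling up. I'd take the same precaution with related drug pairs, in case they behave alike.

Your treatment, though, is KRH3955 by itself. It mobilizes neutrophils at that dose without any CXCL1, so you have no second agent to schedule and no reason from this to split the dose.

Weigh the mice, take the baseline samples, and alternate young and old animals through the session, with your normal welfare checks. Go ahead with the single intravenous injection at 2.5 mg/kg.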